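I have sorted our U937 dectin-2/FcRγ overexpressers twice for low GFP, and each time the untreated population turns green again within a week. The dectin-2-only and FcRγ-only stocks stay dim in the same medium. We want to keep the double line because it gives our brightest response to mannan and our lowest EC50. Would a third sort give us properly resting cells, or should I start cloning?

Hold off on both. Sorted cells take their surface glycans with them, and with abundant FcRγ, dectin-2 probably responds to those high-mannose structures. Each regrown population would then stimulate itself again.

Set up three flasks, one unsupplemented, one with 25 mM mannose as competitor and one with 25 mM nonbinding galactose. Wait about 48 hours before your 16-hour mock stimulation and flow readout. A brief treatment could look ineffective simply because earlier GFP persists. Dimming confined to the mannose flask points to glycan recognition, as long as mannose leaves an unrelated pathway such as dectin-1 intact. It will not tell you whether the glycans belong to the responding cell, its neighbors or serum. This explanation has not been widely tested, so let the flasks decide.

Then reconsider which stock to keep. Record about 100,000 cells per line across nine doses, from zero to saturation. Maximize dose–GFP mutual information over dose probabilities, repeat at several subsample sizes N, and extrapolate to 1/N = 0. The dimmer stock may convey more bits despite its higher EC50.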